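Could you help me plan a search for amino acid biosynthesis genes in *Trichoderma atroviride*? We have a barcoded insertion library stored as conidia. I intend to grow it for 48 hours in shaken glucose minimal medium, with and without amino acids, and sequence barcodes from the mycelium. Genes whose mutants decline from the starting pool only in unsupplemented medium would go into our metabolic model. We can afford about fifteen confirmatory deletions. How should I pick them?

The usual approach is to rank genes by depletion in flasks, but in this fungus that ranking repeats badly. Scores against the starting pool (T0) correlate at only about 0.1 between liquid replicates, versus about 0.6 for new conidia from agar. Strong defects can show up either way, but you could waste deletions on the rest of the list.

The cause of the gap is unsettled, and it might narrow when you score one medium against another. Choose the format with a pilot first.

1. Take one conidial pool and prepare all T0 samples identically. Grow a portion for 48 hours in potato dextrose broth supplemented with amino acids, nucleic acids and vitamins, and harvest the mycelium.
2. Use the remaining spores to inoculate minimal medium with and without amino acids, in triplicate, in both liquid and agar. Confirm that both agars allow sporulation.
3. Harvest liquid mycelium at 48 hours. Collect new conidia from plates after 84 hours at 28 °C, and sequence the barcodes.
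4. Score unsupplemented against supplemented medium within each format. Compare replicate correlation, scatter and depletion of known auxotrophs. This comparison matters most, because your gene list depends on it.
5. If both formats do poorly, try larger inocula, deeper sequencing and more than three biological replicates. These may or may not help, so repeat the pilot.
6. In the full screen, require log2 fitness below −1.5 and a t-statistic below −3 against both T0 and the supplemented control. Some sporulation mutants might survive this filter on plates.
7. Check that known biosynthesis genes remain. If they have too few reads, lower the minimum from 20 counts per gene to 10, accepting slightly lower correlation.

If the formats do comparably well, keep your flasks and save 36 hours. If plates stay clearly ahead, screen spore to spore and pick your fifteen deletions from that list.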